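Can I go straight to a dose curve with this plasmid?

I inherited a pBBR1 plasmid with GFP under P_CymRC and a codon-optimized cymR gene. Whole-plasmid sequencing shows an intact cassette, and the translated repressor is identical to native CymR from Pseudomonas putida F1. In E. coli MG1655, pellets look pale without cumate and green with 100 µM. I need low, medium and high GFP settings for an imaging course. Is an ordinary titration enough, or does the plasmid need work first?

The baseline and width of a cumate dose curve depend partly on residues 110 and 171 of the repressor. P_CymRC usually comes paired with the evolved CymR^AM, whose S110G and A171V substitutions raise uninduced expression and narrow the titration range on pBBR1, even in E. coli. With that protein, you would restore both wild-type residues while keeping the promoter and codon-optimized gene.

Your translated repressor matches native CymR, so it already has serine 110 and alanine 171. There is nothing to revert. Go ahead with the ordinary titration.

1. Start cultures from three separate colonies, and dilute them to the same density in fresh selective medium.
2. Prepare twofold cumate dilutions from 200 µM down to about 3 µM, plus a solvent-only control. Keep the solvent concentration equal throughout.
3. Include medium-only blanks, along with cells lacking GFP to show autofluorescence.
4. Grow the cultures for the induction time you will use in class, then read fluorescence and OD600 at settings that do not saturate the detector.
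5. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600), and plot it against dose.
6. Record the baseline, the maximum and the span of doses giving intermediate output separately. Add higher doses if the curve is still rising.
7. Choose three doses with clearly separated outputs, and confirm them on the course microscope using fresh cultures.

Pale pellets do not prove that expression is zero. If you later use the plasmid for a protein that matters in trace amounts, check the off state by western blot and a sensitive enzyme assay. For choosing three brightness settings, the dose curve on your present plasmid is enough.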